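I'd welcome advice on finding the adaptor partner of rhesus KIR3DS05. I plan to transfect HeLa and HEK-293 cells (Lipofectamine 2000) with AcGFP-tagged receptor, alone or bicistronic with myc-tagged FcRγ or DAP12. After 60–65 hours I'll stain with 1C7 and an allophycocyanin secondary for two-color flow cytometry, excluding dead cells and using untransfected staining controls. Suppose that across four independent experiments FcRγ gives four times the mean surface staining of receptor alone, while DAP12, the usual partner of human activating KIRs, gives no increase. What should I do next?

The detail to look at is the charged residue in the transmembrane segment. Human activating KIRs generally have a central lysine that pairs with the aspartates of DAP12. Macaque activating KIRs instead have an arginine near the outer end of the helix, as do KIR2DL4 and FcαRI, both of which use FcRγ. Your result is therefore what the sequence would predict, and a reproducible fourfold increase makes FcRγ the clear candidate.

Surface staining shows that FcRγ helps the receptor reach or remain at the membrane, so the next step is to show that they associate. Lyse the transfectants in a mild detergent such as 1% digitonin or dodecyl maltoside, immunoprecipitate with 1C7 or anti-GFP, and blot for myc. Include receptor alone, adaptor alone and an isotype control. Run DAP12 alongside, since an adaptor can bind without increasing surface expression. The input lanes will also show whether both adaptors were made in comparable amounts.

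Then change the transmembrane arginine to alanine or leucine. I would expect this to weaken or abolish both FcRγ co-precipitation and the FcRγ-dependent increase in staining, compared at matched GFP levels. The mutant may reach the surface well by itself, so compare it with and without adaptor.

Finally, express the receptor and FcRγ in a suitable NK or reporter line, crosslink with 1C7, and measure calcium flux, degranulation or reporter activity. That would establish FcRγ as a signaling partner.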